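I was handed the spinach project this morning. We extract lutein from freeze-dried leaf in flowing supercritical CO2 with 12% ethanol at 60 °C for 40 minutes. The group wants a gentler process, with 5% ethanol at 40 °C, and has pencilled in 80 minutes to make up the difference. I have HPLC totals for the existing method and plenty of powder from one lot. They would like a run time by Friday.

My totals can't tell me whether the gentler fluid will just work more slowly or will level off at less lutein. If I only adjust a rate, I assume the answer. The literature shows both behaviours, so I need to look at our own powder.

I'll collect ten-minute fractions out to 80 minutes under both recipes, in duplicate. My standards must cover the dilute late fractions. Then I'll plot cumulative lutein per gram against F = flow × time / powder mass and fit Y = A(1 − exp(−kF)), letting each recipe have its own plateau A and rate constant k.

The number I owe the group is the 40-minute yield ratio times the gentle recipe's own gain from 40 to 80 minutes. If its curve has flattened, that gain will be around 1.1. If it's still climbing, we might nearly catch up.

Should it stall, I'll re-extract the residue with the old recipe to see what was left. I'd then vary ethanol and temperature together, since the effect of cooling can reverse with ethanol level.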